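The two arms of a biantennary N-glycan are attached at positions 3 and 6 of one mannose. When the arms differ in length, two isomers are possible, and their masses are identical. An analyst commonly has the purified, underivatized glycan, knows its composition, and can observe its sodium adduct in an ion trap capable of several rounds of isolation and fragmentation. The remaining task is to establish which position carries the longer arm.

The linkage is read from cross-ring losses, but their proportions depend on how the ion was prepared. Both must therefore be recorded.

Because the reducing sugar undergoes most of the ring cleavage, first prepare a fragment that ends in the branching mannose and retains only the longer arm. Two cleavages are needed, in either order. One removes the core GlcNAc residues to form a C ion, and the other removes the shorter arm. Note which came last. Fragment the product in helium at 30–40% normalized collision energy, and consult the appropriate row.

| Linkage | Last cleavage | Losses of 60, 90 and 120 Da | 90/60 |
|---|---|---|---|
| 1→6 | Core | 5 : 3.5±1 : 1±0.5 | About 0.7 |
| 1→6 | 3-arm | 4 : 6±1 : 1±0.5 | About 1.5 |
| 1→3 | Either | 90 at least five times each other loss | At least 5 |

The second row explains why a single 1→6 reference is inadequate. Here a pure 1→6 isomer has 90 Da as its largest loss. Choosing the tallest peak assigns the wrong arm, while subtracting the first row creates a false 1→3 component of roughly a third of the signal.

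Confirm the assignment by starting again from the intact glycan and reversing the cleavages. A longer 6-arm moves between the first two rows. A 90 Da loss above the range for its route, yet short of fivefold dominance, suggests a mixture, although a value within range cannot exclude a minor isomer.

An unreduced glycan may also give two peaks on porous graphitic carbon. Collect each and reinject after six hours at room temperature. Anomers of one isomer each restore the same pair.

These empirical ratios vary little with collision energy, but their experimental basis is narrow. Verify both routes with a known glycan on the instrument in use, and do not assume that the values apply to protonated, negative or permethylated ions.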